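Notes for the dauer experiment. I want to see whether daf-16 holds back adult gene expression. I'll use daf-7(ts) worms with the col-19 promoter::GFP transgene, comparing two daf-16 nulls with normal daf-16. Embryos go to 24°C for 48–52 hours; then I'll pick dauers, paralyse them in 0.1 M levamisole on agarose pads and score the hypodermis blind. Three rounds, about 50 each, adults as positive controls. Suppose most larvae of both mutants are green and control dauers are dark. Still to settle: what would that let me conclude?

Our camera responds to green light, so let's ask what else could supply it. Gut granules autofluoresce, and injured worms can glow more, which is worth considering at 0.1 M levamisole. But that light is mainly intestinal, whereas we are scoring hypodermis, and the controls share the same mounting. A few minutes on a pad is also too short to make and mature new GFP. If the promoter were silent, we would see dark hypodermis around a faintly glowing gut in every strain.

The more serious alternative is that the green animals are not dauers. DAF-16 is needed for normal dauer formation, and a worm that bypassed arrest could be approaching adulthood by 48–52 hours at 24°C, when col-19 comes on anyway. However, daf-7 animals lacking daf-16 can still arrest as dauer-like larvae, and we are picking individuals. A thin larva with dauer alae and a small arrested gonad looks very different from a young adult with a vulva. We would have to misidentify most animals in both mutants to get this result, which is unlikely. We should record those features as we score, since these partial dauers may not withstand the usual SDS selection.

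Could the controls be falsely dark? Dauer cuticle does not block GFP fluorescence, and green adults of that strain show that its transgene works. Two separate nulls also make a background mutation an unlikely explanation.

We could therefore conclude that daf-16 is required to keep the adult col-19 promoter reporter off in the hypodermis of daf-7 dauer larvae, supporting the idea that it holds back adult gene expression. We would not yet have shown direct repression or a complete switch to adult fate. Measuring endogenous col-19 and other adult collagen transcripts in picked larvae would show how far the effect extends.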